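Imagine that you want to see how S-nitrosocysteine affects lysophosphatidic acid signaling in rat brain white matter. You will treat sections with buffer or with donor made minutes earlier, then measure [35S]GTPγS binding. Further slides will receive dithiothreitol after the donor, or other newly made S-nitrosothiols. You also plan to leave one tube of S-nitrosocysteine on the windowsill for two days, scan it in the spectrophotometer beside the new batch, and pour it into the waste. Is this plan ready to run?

Some of you will have stopped at the windowsill, and it is worth remembering why. When S-nitrosocysteine that has spent two days in light and air is put on rat brain sections, receptor-stimulated binding nearly disappears. Anyone who wants such a solution as a negative control must first test it on tissue, alongside buffer and an equally old thiol-free vehicle.

But follow this particular tube. It goes from the windowsill to the cuvette and then to the waste, and no section ever meets it. Its only job is to show what the spectrum looks like once the S-NO band has faded. What it might do to a receptor cannot enter your binding data.

Now look at the slides. They receive fresh donor, with buffer as the baseline. Dithiothreitol tells you whether the effect reverses, and the other S-nitrosothiols tell you whether it is shared across the class. Those are the right comparisons. So subtract basal from agonist-stimulated binding as usual, compare donor with buffer, and run the experiment as written.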